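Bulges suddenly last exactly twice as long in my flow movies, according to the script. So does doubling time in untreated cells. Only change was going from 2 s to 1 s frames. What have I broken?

Almost certainly the script still assumes 2 s per frame. You now collect twice as many frames per event, so every duration comes out doubled. The untreated doubling time is the giveaway, since an exact factor of two in both measurements points to the clock.

Look for a hard-coded interval, a config default or a stale value in the image metadata, especially if the files pass through Fiji. To confirm, count the frames for one bulge by hand: if it spans 100 frames and the script reports 200 s, that's it. Check the raw timestamps too, to make sure the microscope really achieved 1 s.

Set the interval to 1 s and rerun, or better, have the script read each movie's timestamps so that your older 2 s movies stay correct. The recordings themselves are fine. Any rates from the faulty analysis will have been halved, so regenerate those as well.

While you're there, check settings defined in frames, such as smoothing windows, minimum event lengths and tracking gaps. They now cover half as much time, so double them or define them in seconds. As a final test, take every second frame of a new movie and analyse it as a 2 s recording. It should give the same durations as the full movie, to within a frame or so.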